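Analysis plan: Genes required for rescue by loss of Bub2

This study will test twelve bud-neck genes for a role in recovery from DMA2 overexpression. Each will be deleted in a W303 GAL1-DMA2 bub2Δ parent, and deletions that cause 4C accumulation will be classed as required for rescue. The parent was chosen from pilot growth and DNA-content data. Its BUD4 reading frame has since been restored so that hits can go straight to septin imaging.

Parent validation will precede any deletions. Restoring BUD4 can leave a suppressed strain able to grow but unable to divide on schedule. If our parent already accumulates 4C, irrelevant genes will look required. The effect varies by suppressor and is unexplained, so we will measure it for bub2Δ.

Control, GAL1-DMA2, bub2Δ and double strains will each carry either restored BUD4 or the native frameshift, with matched septin and myosin tags. A null allele is excluded because it can clear septins independently.

All eight will undergo spotting and cytometry, both induced and uninduced. Induction will start 30 minutes before G1 release, and sampling will extend into cycle two. Two-minute imaging will cover the restored strains and the native defect and double strains.

Within each allele, we will verify the unsuppressed block and record four endpoints: septin clearance with or without splitting, constriction, 1C recovery and colony growth.

The 4C criterion will be applied only in a parent that recovers 1C. Hits will be imaged in that background and reported as requirements under that allele.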